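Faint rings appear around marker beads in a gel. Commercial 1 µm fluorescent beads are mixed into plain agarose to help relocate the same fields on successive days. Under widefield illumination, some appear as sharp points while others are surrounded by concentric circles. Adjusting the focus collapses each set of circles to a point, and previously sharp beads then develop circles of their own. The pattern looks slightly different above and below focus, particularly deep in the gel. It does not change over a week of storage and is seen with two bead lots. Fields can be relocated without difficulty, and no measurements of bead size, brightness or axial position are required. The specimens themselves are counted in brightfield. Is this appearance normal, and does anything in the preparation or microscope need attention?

Yes, this is normal, and neither the preparation nor the microscope needs attention. The rings are the diffraction pattern of a small, bright object seen out of focus. A widefield microscope collects light from beads throughout the gel, so those in the focal plane appear as points while those above and below appear as concentric circles. Refocusing simply changes which beads are sharp.

The difference above and below focus comes from mild spherical aberration. It commonly grows with depth when the gel's refractive index differs from the one the objective was designed for. It could matter for measuring bead size, brightness or axial position, but the rings remain centered on each bead, so the beads are still reliable landmarks.

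Carry on with the same preparation and brightfield counts. For quick relocation, save a reference image of each field with one distinctive bead in sharp focus, and return to that bead each day so that the surrounding pattern looks the same.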